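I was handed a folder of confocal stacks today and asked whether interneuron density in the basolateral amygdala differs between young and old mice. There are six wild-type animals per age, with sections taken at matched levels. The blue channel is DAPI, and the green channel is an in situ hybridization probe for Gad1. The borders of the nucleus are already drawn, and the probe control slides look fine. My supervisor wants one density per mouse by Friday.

The usual approach is to count every green cell as an interneuron, and its weakness is that green sometimes reports a transgene whose expression strays from the intended cells. I would worry about that with the GAD65-EGFP line in this very nucleus. Limited evidence suggests that around a third of its fluorescent cells here are principal neurons, even though it is selective in cortex. With those mice I would need an excitatory marker and an independent identity for each cell.

These animals are wild type, though, and the green signal comes from their own Gad1 transcripts. There is no reporter to be misexpressed. I am already looking at one of the markers I would use to check a reporter, so I have no reason to add a CaMKII stain or discount the totals.

I will count as usual. I will hide the age labels, fix a positivity threshold using the control slides, and count Gad1-positive cells by their nuclei within the outlines. Then I will divide by sampled volume and compare ages using one value per mouse.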